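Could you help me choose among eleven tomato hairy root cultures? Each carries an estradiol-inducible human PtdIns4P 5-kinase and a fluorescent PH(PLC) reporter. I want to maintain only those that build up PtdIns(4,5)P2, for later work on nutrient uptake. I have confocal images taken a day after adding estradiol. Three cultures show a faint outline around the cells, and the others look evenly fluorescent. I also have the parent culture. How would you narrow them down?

A PH(PLC) image shows where the sensor binds, which need not reflect how much lipid is present. In Arabidopsis roots, it can stay cytosolic through a massive kinase-driven rise. That evidence does not cover tomato, but your evenly fluorescent cultures could include the best producers, so measure lipids in all eleven.

1. Prepare at least three induced and three mock samples of each culture and the parent.
2. Label with ³²P-orthophosphate, starting from the seedling conditions of 10 µCi per sample for about 20 hours. Extract, separate by thin-layer chromatography, and phosphorimage. Phosphoinositide mass spectrometry is an alternative.
3. Express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Calculate induced/mock changes for both and for their ratio.
4. Keep cultures with parent-like mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff, so adjust it to your scatter.

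Loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane would add supporting evidence. Comparing your images with the lipid values will show whether PH(PLC) is informative in tomato.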